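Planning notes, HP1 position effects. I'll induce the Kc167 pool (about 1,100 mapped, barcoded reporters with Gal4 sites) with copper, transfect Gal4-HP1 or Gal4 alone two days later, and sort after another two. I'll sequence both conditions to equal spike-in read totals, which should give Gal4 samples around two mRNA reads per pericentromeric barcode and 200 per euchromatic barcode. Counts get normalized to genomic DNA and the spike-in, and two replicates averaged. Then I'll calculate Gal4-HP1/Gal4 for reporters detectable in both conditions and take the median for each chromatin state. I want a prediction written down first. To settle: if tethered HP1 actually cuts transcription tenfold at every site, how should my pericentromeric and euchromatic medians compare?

Imagine that the spike-ins, genomic DNA and sorting all look fine, yet you conclude that pericentromeric reporters resist HP1. The step those controls cannot see is the requirement for detection in both conditions, which selects reporters by their outcome.

With equal spike-in totals, tenfold repression takes a euchromatic barcode from about 200 reads to 20. Almost all remain detectable, and their median ratio will be near 0.1. A pericentromeric barcode goes from about two reads to an expected 0.2. Under Poisson sampling, roughly 82% then give zero in a given replicate and are discarded. Survivors nearly always have one read, against about two in the control, giving a ratio near 0.5.

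Combining replicates before filtering helps only partly. The expected totals become four and 0.4 reads, about two thirds of barcodes still drop out, and the survivors give ratios around one quarter to one third. Normalization cannot restore the discarded zeros. Variation in baseline expression will alter the exact figures, but at this depth a large bias is close to certain.

Your written prediction should be a euchromatic median near 0.1 and a pericentromeric median of roughly 0.25 to 0.5, depending on when you filter. That would look like tenfold versus only two- to fourfold repression, despite an identical true effect everywhere.

To avoid this, select barcodes by mapping and genomic DNA coverage, keep the mRNA zeros, and compare summed normalized counts within each state or fit a count model. Adding a pseudocount would introduce its own bias. For per-reporter medians, aim for roughly 50 to 100 times more pericentromeric coverage, with enough input RNA to supply independent molecules. You can also thin the euchromatic counts a hundredfold and run your original analysis to see the false difference appear.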